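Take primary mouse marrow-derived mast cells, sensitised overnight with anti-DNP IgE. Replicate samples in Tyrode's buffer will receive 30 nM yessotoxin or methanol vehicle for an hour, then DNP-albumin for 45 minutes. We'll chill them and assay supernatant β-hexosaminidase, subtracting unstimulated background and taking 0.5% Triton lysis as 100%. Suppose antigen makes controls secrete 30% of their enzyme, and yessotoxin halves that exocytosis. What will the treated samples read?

Let's follow the enzyme from granule to plate. β-Hexosaminidase is made and stored beforehand, and when DNP-albumin crosslinks the bound IgE, granules fuse and release it into the buffer. It is stable over 45 minutes, and an hour's pretreatment should barely change the total store. So supernatant activity, less background and divided by the Triton total, should track exocytosis proportionally.

We should ask whether yessotoxin could kill the cells, because it can trigger apoptosis and leaking cells would release the same enzyme. How much death would we need? To hide a fall from 30% to 15%, leakage would have to supply about another 15% of the total store, equivalent to completely lysing roughly one cell in six or seven. Our exposure is only 105 minutes at 30 nM, whereas yessotoxin cytotoxicity generally develops over many hours to days, with membrane rupture coming late. Lysis on that scale is unlikely. It would also show up in unstimulated cells given toxin, and subtracting that matched background would largely remove it.

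We also carry some toxin and methanol into the enzyme assay. Methanol is matched in the controls, and we have no reason to expect nanomolar yessotoxin to inhibit this glycosidase or add to the optical signal, so carryover shouldn't move the result.

Taking the control's 30% as antigen-evoked release above background, we expect the treated samples to read about 15% of the Triton total. That is 50% of the control response, or 50% inhibition.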